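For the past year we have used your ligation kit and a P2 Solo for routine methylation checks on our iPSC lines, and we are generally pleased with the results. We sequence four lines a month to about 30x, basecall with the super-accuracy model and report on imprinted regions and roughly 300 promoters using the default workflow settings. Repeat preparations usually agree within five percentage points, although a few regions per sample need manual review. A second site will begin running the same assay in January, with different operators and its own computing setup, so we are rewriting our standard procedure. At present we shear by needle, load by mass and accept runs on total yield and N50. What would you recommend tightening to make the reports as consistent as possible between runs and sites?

Your agreement is already good, and the most valuable change is to lock the analysis, because defaults shift between releases. Specify the Dorado version, basecalling and modification models, reference and region files, and distribute one container. Set a fixed modification confidence threshold, since modkit otherwise estimates it from each dataset, and state how strands and 5hmC are handled.

Next, accept samples on usable coverage. Reasonable starting limits are 25x mapped depth and 20 informative reads per reported region, with top-up sequencing when reads are lacking. For each region, separately count CpGs with enough reads but too few passing calls. Low-confidence calls can cluster at particular sites in CpG-rich promoters, where topping up may help little and the remaining sites may overstate methylation. This can vary by model, so set limits from your past runs. At imprinted regions, report haplotypes separately where possible, because uneven sampling of the alleles can mimic a change. Turn your manual review decisions into written rules.

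At the bench, replace needle shearing with a g-TUBE or Megaruptor, check fragment sizes and load by molarity at the amount specified for your kit version. Standardise extraction, passage range, medium and confluence at harvest too, since iPSC methylation can drift in culture.

Before January, have both sites analyse the same raw dataset, then independently prepare the same three or four DNAs in duplicate. This separates computing differences from laboratory ones and gives you realistic acceptance limits. Aliquot a large batch of one DNA now, and rerun it quarterly and after any kit or software change.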